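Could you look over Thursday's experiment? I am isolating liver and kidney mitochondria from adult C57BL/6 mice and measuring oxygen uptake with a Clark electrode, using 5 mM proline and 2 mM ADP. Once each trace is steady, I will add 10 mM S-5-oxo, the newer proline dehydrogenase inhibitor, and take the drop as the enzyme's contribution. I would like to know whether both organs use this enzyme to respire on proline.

Make tetrahydro-2-furoic acid (THFA) your main inhibitor, since it works in both organs. At 10 mM, S-5-oxo slows proline respiration in mouse liver mitochondria but barely changes it in kidney, so your subtraction could miss the kidney enzyme entirely.

Titrate THFA at 2, 5 and 10 mM, keeping proline at 5 mM because the two compete. A dose-dependent fall supports proline dehydrogenase involvement even where S-5-oxo does nothing. Evidence for this tissue difference comes from one laboratory, so check it by running S-5-oxo in separate chambers, with liver as its positive control.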